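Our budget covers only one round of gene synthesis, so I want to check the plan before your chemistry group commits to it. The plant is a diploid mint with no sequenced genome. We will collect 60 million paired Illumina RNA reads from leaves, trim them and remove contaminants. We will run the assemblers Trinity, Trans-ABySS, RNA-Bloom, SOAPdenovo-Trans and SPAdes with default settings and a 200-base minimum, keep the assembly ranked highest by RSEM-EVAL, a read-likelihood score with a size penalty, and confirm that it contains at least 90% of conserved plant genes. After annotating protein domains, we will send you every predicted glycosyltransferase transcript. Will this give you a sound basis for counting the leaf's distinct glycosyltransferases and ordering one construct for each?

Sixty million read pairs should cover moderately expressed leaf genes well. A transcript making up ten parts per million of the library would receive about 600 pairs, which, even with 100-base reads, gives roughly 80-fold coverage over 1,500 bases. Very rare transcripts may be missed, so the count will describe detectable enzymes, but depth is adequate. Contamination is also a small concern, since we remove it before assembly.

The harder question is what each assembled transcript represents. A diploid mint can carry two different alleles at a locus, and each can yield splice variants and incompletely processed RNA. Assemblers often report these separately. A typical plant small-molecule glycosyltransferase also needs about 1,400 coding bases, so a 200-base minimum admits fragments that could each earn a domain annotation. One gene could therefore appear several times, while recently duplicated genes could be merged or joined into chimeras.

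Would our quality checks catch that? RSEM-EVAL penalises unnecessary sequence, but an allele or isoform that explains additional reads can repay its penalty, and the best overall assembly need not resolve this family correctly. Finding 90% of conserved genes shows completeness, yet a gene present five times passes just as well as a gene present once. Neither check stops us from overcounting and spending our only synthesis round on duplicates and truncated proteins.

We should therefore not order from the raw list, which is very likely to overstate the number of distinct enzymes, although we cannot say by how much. Would tidying the winner be enough? Grouping removes duplicates, but cannot restore a paralogue lost in a chimera, so we must also question how the winner is chosen.

The score's definition does not reveal how well its penalty works. That has to be measured, and limited experimental evidence suggests that RSEM-EVAL tends to reward completeness while tolerating heavy duplication and misassembly. TransRate, another read-based score, tends to favour correct, lean assemblies while tolerating fragments, and can rank the same candidates almost in reverse. Some laboratories find that they agree, so we should check on our own five.

We should run both scores with identical reads and compare duplicated conserved genes and proteins covered almost entirely by one contig. After discarding fragmented or incomplete assemblies, we should take the least redundant of those remaining. Two precautions then apply: we should group its glycosyltransferases into probable genes, and confirm each complete representative by sequencing it from leaf cDNA before ordering. We can be fairly confident in those constructs, while the count will remain an estimate.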